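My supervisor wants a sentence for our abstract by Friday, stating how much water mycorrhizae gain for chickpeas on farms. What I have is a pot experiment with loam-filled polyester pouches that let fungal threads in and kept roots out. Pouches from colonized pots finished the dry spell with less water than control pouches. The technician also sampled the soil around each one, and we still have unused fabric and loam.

For Friday, I can only claim a difference in this apparatus. The control pouches might be unusually wet because drying loam lost hydraulic contact with the polyester. Hyphae spanning that break would recover water that farm soil delivers without help. Support for this mechanism is slim, but I can test for the break.

The farm claim needs two fungus-free references. I'll pack replicate 5 cm columns to pot density, with or without fabric halfway up, then saturate them and dry them from the surface. Twice-daily weights will give flux, and tensiometers 1.25 cm above and below halfway will show whether fabric widens the potential difference at similar flux.

Using a retention curve, I'll match the technician's outside samples to upper readings and convert the paired lower readings into two expected pouch moistures, marking extrapolations.

Do controls resemble the fabric reference, given uncertainty, geometry and drying speed? If so, do colonized pouches dry beyond the fabric-free reference? If they merely reach it, I have detected no extra depletion. Benefits through soil structure would still need separate, intact-core measurements.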